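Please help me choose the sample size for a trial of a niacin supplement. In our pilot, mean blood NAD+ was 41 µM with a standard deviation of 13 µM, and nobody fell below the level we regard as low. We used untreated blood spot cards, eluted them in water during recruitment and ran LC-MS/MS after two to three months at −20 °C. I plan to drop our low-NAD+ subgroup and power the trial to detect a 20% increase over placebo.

A calculation from those figures could give you the wrong trial size and discard a subgroup that really exists. NAD+ declines on untreated cards, but it can then reach two or nearly three times its initial level in water eluates at −20 °C, probably through residual enzyme activity. The increase differs among samples, so it distorts both your mean and your spread, and it can lift deficient people above your threshold. Neither rescaling nor rerunning those tubes will recover the truth.

Rebuild the pilot estimates first.

1. Obtain new samples, preferably on guanidinium-coated cards. Chill the dried cards and extract them early, because they still lose NAD+ slowly. Leftover spots are usable only if their storage has been validated.
2. Put labelled internal standard in the water used for elution. Measure right away, or add acetonitrile at twice the eluate volume before the tubes are frozen. Stopping enzymes before storage is the decisive step, and redness in an eluate warns that they may still be present.
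3. Establish stability for the cards and, separately, for the extracts, at the holding times the trial will use. Include several donors, some with low NAD+. Express each stored concentration as a percentage of its initial value, with limits of 85% and 115%. The size of the rise in deficient people is unknown, so you need your own check.
4. Verify the whole process against matched blood extracted on collection, particularly around the subgroup boundary.
5. Recalculate the mean, the standard deviation and the proportion of people who are low.

For two equal arms, 80% power and a two-sided 5% significance level, you then need approximately 16 × (standard deviation / target difference)² participants per arm, where the target difference is 0.20 × the new mean. Add an allowance for dropout, and keep the subgroup in the design until the new measurements show whether you can recruit it.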